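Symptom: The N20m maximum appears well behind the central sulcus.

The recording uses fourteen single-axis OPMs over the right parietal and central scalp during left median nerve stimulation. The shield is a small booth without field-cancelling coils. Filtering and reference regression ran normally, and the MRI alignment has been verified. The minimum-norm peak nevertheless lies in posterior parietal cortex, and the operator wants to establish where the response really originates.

Rerun the analysis with first-order homogeneous field correction and compare signal-to-noise ratios, even if the corrected traces look disappointingly small. Regression can leave nearly uniform interference strong enough to displace a peak. Removing it can cost about half the sensor amplitude and still be worthwhile.

Drop bad channels first so that their noise is not shared. From the n × 3 matrix N of unit sensor orientations, build M = I − N pinv(N). Apply it to the regressed recordings, change the lead field L to ML, and whiten with a new covariance at rank n − 3.

For each version, divide the absolute difference between peak and baseline means by the baseline standard deviation. Use 3 ms at the N20m and −200 to −100 ms, holding trials and channels fixed. Retain the correction if sensor and source ratios improve across participants and the peak returns to a well-sensed location near the sulcus.

This remedy has had little testing across systems. It may fail with weak interference or nearly parallel sensors over one lobe, and beamformers may gain nothing.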